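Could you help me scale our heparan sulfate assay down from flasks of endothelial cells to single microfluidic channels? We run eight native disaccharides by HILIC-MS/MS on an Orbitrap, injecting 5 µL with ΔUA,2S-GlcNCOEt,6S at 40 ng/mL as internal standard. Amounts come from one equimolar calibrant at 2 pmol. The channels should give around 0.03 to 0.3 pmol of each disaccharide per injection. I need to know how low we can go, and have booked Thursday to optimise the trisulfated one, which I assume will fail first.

Start Thursday with ΔUA,2S-GlcNAc,6S. You inject about 0.34 pmol of a very similar internal standard, and any background from it will persist as your samples shrink. This analyte can need around ten times more material than the others, even the trisulfated one. The evidence is limited and the mechanism unsettled, so test it on your system.

1. Before anything concentrated, run solvent and replicate blanks containing only internal standard. Extract all eight analytes' transitions. Solvent alone cannot reveal what the spike brings.

2. Compare spiked blanks at 10, 20 and 40 ng/mL. If background area rises with concentration, the standard is responsible. Use raw areas here, because the ratio may stay flat.

3. Compare any background peak with authentic analyte. Matching retention and fragment ratios suggest an impurity, which no Orbitrap resolution setting can remove. Reduce the spike or replace the lot or standard. If the peak follows the internal standard's retention, suspect co-isolation or in-source products and alter the isolation window, fragments or gradient.

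4. Settle on the lowest spike with precise areas, at identical final concentration in digests and calibrants.

5. Run 0.025, 0.05, 0.125, 0.25, 1 and 2 pmol. Plot R, summed fragment area over internal standard area, against amount. Look for a plateau or positive intercept before subtracting anything. With s as the standard deviation of R in spiked blanks, estimate detection at 3.3s/slope and quantification at 10s/slope. Confirm with replicates near those amounts.

6. Provided your calibrant is well above background, use amount = 2 pmol × (R_sample − R_blank)/(R_calibrant − R_blank). Call these values semi-quantitative, and list anything indistinguishable from the spiked blank as not detected.

7. Dilute a flask digest to channel levels at constant spike. A disaccharide whose share climbs probably still includes background.

If the spiked blanks are clean, spend the remaining time on sulfate loss, adducts, adsorption and matrix suppression. Recheck whenever the lot, spike or instrument changes.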